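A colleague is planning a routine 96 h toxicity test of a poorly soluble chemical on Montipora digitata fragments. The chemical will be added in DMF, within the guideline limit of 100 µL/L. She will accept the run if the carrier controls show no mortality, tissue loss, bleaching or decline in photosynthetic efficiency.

These criteria can pass a control that is reacting to its solvent. DMF makes at least one clone of this coral expel mesenterial filaments, probably even within the guideline, while her four endpoints show no detectable effect in 96 h at 15 times the limit. She should dose without solvent if practical. Failing that, she should keep DMF low and uniform, add a seawater control, and score ejection under a stereomicroscope at 96 h in six fragments per group. Approve the plan once it includes one of these changes.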